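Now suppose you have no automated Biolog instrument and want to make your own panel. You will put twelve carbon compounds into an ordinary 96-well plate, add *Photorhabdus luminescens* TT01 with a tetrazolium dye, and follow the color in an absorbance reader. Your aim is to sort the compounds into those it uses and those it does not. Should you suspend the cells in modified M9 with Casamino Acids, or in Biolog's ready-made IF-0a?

Choose the supplemented M9. The commercial bottle looks like the safer option, but TT01 respires poorly in it, whichever machine reads the plate. You could end up rejecting perfectly usable compounds. Perhaps the fluid inhibits the cells, or perhaps it lacks something they require.

The recipe that works changes both base and supplement, so copy all of it. Write down 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, at pH 6.8, with 1× Dye A. Notice that there is no ammonium. This bacterium doesn't use inorganic nitrogen in these assays. Add Casamino Acids, piloting from 0.05% w/v. Bring cells to 85% transmittance, dilute them a hundredfold, and follow 100 µL wells for 48 hours at 28°C.

Use spare wells to compare both fluids with the same cells, dye, Casamino Acids and 20 mM mannose. The amino acids supply carbon too, so include blanks with no test compound. Then score your twelve compounds against the M9 blank.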